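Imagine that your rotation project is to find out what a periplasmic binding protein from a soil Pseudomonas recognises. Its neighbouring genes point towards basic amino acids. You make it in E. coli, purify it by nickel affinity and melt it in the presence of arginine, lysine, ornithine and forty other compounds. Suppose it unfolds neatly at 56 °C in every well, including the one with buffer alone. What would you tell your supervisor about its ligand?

The usual answer is to cross off those compounds and order more, and the flaw is that you may have just crossed off the true ligand. A tight binder of a common metabolite can give no shift after ordinary purification, then shift by about 10 °C once exhaustively dialysed. The evidence is thin, mainly the arginine-binding protein AotJ of Pseudomonas aeruginosa, so for your protein this is a risk to test.

Why might it happen? Perhaps the protein keeps hold of ligand from the host. Some of you will object that excess ligand should stabilise even a loaded protein, and normally it should. Perhaps, then, something like imidazole or nickel interferes. Dialysis addresses both possibilities, so you can act without settling the argument.

Here is the part to remember. Dialyse four times in succession, with strong agitation, and screen the same compounds again. Each well gets 20 µL of protein at 20–40 µM, 2 µL of 5× SYPRO Orange and 2.5 µL of compound at 10–20 mM. You spend a few days and some protein. Nobody has shown that four rounds are necessary, or that they are always enough.

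Still flat? You could dialyse into 6 M guanidine hydrochloride and refold through two successive dialyses. That can give active protein, but it has no proven advantage, and a misfolded protein gives false negatives too. Look for a cooperative melt before you screen it.

Whenever a shift exceeds about 2 °C, measure binding by isothermal titration calorimetry, and include the compound's relatives, because the biggest shift need not mean the tightest binding. If nothing ever responds, leave the ligand unassigned and broaden your panel.

So tell your supervisor that the question is still open, and start the dialysis today.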